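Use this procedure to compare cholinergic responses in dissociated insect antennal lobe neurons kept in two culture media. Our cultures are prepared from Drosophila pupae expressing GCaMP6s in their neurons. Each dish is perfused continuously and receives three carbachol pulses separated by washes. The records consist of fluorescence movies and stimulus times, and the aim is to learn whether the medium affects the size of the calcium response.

Indicator choice needs special attention when cultured migratory locust neurons are bulk-loaded, because they sequester and expel several common AM dyes. These fly neurons make their own protein sensor in the cytosol. There is no loaded dye to lose, so switching to Cal-520 AM or running a dye retention pilot would serve no purpose. Use the standard analysis.

1. Align the frames and outline each soma, because movement can resemble a change in brightness.
2. Subtract the signal of a nearby cell-free region from every frame, because background inflates the baseline and reduces the apparent response.
3. Average the pretreatment frames to obtain F₀ and calculate ΔF/F = (F − F₀)/F₀. This largely allows for differences in sensor expression.
4. Subtract the prestimulus value from each peak, and confirm that the trace settles between pulses, so that one response does not contribute to the next.
5. Average the amplitudes within each dish and compare media across independent preparations, because cells sharing a dish are not independent replicates.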